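Liquid from boiled bacterial spores absorbs at 270 nm, a reading used to measure their dipicolinic acid. Mutants nearly devoid of it can still absorb strongly, owing to material that nobody has identified, and repeat readings can agree nicely. Repetition cannot reveal which substance produced a signal.

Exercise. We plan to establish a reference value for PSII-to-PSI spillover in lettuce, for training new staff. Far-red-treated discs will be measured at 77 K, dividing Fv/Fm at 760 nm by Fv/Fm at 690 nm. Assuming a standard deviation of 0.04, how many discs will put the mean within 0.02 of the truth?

Solution. About sixteen would give that precision, but this is another unseparated mixture read at a wavelength assumed to be exclusive, so every replicate inherits any overlap. PSI is the counterpart of the acid, and direct PSII light of the unknown absorber. It lifts the reference by roughly 0.1, however many discs are used.

PSII's emission stretches smoothly past the end of PSI's band, so contamination dips near 750 nm and then recovers. Spend the first discs measuring Fv/Fm at 690 nm and across 730–780 nm in 10 nm steps, and adopt the lowest point for PSI. Fit this series with a declining tail, using the Fm spectrum, to estimate PSII's share γ. Calculate (ratio − γ)/(1 − γ), and allow for uncertainty of a few hundredths in γ before promising any tolerance.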